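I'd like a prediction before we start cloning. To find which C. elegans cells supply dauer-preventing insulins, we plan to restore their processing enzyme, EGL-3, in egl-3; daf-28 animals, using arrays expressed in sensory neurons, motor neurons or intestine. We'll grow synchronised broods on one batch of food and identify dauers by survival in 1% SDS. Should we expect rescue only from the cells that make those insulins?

People often worry about mistaking slow-growing larvae for dauers, but your SDS test deals with that.

Look instead at the indirect step: you're finding the source of one molecule by supplying another that acts on it. This requires that the two meet only inside a cell that makes both. When both travel the secretory route, they may also meet after release, and the site of rescue then says little about the source.

In your experiment, EGL-3 from any of the three sites might reach precursors made at another. You could end up with too many apparent insulin sources, and the most convincing might make none of the relevant peptides.

So be prepared for intestinal rescue as strong as neuronal rescue, or stronger. That can happen in this dauer assay even though the key substrates are detected only in neurons. Processing after secretion hasn't been observed directly, and I wouldn't promise the outcome. The evidence is slight, and other labs find that only particular neurons rescue other phenotypes, for reasons still unknown.

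Check by adding a line for muscle, which normally lacks EGL-3, and scoring every line against its non-transgenic siblings. Locate the insulins with their own reporters, keeping the genomic context, and delete the candidates to see whether rescue depends on them. Finally, remove endogenous egl-3 from each candidate tissue in the daf-28 background and follow up with single-copy rescue. A rise in dauers after removal is the evidence you need that those cells normally supply the enzyme.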